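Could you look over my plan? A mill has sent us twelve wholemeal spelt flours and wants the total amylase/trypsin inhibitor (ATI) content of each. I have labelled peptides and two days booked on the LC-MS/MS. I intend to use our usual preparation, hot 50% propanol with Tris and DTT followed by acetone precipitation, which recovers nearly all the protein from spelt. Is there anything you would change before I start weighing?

Change the extraction. Extract 50 mg twice with 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, for 30 minutes at room temperature. Pool and dry the supernatants, redissolve, add labelled peptides, reduce, alkylate and digest.

Expect higher totals. ATIs are salt-soluble and only a few percent of flour protein, so excellent bulk recovery can conceal their loss. Your preparation tends to under-recover inhibitors 0.19, 0.53 and WASI without improving the CM types. Laboratories disagree on this, so first run a few spelt flours both ways in replicate and compare each inhibitor.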